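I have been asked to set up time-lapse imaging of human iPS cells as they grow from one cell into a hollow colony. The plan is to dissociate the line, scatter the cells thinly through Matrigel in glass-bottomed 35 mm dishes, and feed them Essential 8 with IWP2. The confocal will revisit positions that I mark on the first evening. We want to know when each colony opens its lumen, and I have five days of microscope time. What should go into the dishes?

Isolated human pluripotent cells in Matrigel and Essential 8 often die even with the ROCK inhibitor Y-27632 present. If I copy our flat-culture recipe, I could spend the booking filming dead cells. Essential 8 contains no albumin, and supplying it together with the inhibitor should bring survival close to what CloneR gives. Why it helps here is untested.

My steps will be these:

1. I will dissolve 100 mg of human or bovine serum albumin in complete Essential 8 to make 10 mL, and filter-sterilise it. Adding 10 µL each of 10 mM Y-27632 and 2 mM IWP2 gives 1% albumin, 10 µM Y-27632 and 2 µM IWP2. I could substitute 10% CloneR for the first two, but IWP2 stays to suppress mesodermal differentiation.
2. For each dish, I will suspend about 3,000 cells in 100 µL of this medium and mix in 100 µL of Matrigel.
3. After 30–60 minutes at 37°C, I will cover the gel with 3 mL of the same medium.
4. At 24 hours I will withdraw the albumin and continue IWP2. I will keep Y-27632 for now, since the best time to remove it is unsettled.
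5. On day 5 I will calculate percentage cloning efficiency as 100 × colonies / cells seeded.

The evidence is thin and results differ between laboratories, so I need a pilot before the booking. I will seed triplicates with inhibitor only, albumin only, both, and CloneR. If survival stays poor, I will try leaving the supplements in for all five days.

Lumens should begin forming around day 3. I will look for single-layered rosettes with one Ezrin-lined cavity, expressing OCT4, SOX2, NANOG and OTX2 but not TBXT. One pilot dish will also get mixed fluorescent and unlabelled cells, because mosaic colonies would reveal aggregation.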